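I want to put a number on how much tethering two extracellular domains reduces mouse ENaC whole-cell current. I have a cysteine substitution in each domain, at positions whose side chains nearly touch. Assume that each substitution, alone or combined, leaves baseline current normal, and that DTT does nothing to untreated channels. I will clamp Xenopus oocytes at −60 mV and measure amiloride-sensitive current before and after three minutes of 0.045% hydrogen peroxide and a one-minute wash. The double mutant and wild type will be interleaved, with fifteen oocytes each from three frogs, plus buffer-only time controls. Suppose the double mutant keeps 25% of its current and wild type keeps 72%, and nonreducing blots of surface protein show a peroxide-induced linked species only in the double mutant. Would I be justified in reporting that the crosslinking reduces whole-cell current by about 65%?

Your arithmetic is sound if peroxide's background effect and the tether act independently: 25 divided by 72 leaves about 35% of the expected current, a 65% loss. Rundown is covered by the time controls, and interleaving across three frogs makes a batch difference an unlikely source of so large a gap. Since DTT does nothing to untreated channels, there is also little reason to think that preformed bonds distort your starting current.

But does wild type experience everything the double mutant does, apart from the tether? It lacks two thiols that peroxide can attack. A cysteine can be oxidized to a sulfinic or sulfonic acid, adding bulk and negative charge, and yours sit where two domains nearly touch. That could alter gating without linking anything. Normal baseline currents show only that the reduced cysteines are tolerated. The blot shows that some subunits become linked, but it cannot tell you whether those account for the lost current.

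This could move your number a long way. Suppose each single mutant kept 50% of its current after peroxide, or about 69% of the wild-type value. If those effects persisted and multiplied in the double mutant, it would keep about 35% with no help from a tether. Your observed 25% would then imply a further reduction of only about 28%. The correction would be rough, because a cysteine in a disulfide escapes other oxidation, but your recordings and blot could look exactly as you describe.

With side chains so close, I think the disulfide is the likelier cause, although these data cannot fix its share. For now, report 65% as the additional peroxide inhibition in the double mutant. Before attributing it to crosslinking, run both single mutants through the same protocol, and apply DTT after peroxide, which should break disulfides while leaving the higher oxidation products. If the singles behave like wild type and DTT removes the excess inhibition, you can say that crosslinking reduces whole-cell current by about 65% under these conditions.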